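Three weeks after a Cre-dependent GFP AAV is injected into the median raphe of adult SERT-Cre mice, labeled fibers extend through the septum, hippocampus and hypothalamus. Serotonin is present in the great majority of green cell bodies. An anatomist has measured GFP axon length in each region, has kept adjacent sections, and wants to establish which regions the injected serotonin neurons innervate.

GFP arises through both Cre recombination and Cre-independent leak. A region's labeled length is therefore G = S + N, where S is serotonergic and N is not.

Each term depends on where those neurons branch. Thus N can be small overall yet equal G locally, and soma counts cannot determine S/G.

It follows that every field needs its own measurement. Co-stain for GFP, serotonin transporter and serotonin, and sum the GFP length C that either marker follows across confocal planes. C/G estimates specificity. Map only confirmed fields, leaving G − C unassigned because weak staining can hide genuine axons.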